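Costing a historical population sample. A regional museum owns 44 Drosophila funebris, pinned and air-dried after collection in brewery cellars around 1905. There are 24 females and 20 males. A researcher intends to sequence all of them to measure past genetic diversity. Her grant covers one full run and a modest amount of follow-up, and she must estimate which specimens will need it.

Most people would earmark the follow-up money for the males, reasoning that the smallest bodies contain the least DNA. This is likely to put it in the wrong place. A fly weighing a milligram can furnish a good genome after more than a century, provided its DNA was well preserved. Females begin with more, but may lose that advantage by drying slowly and decaying in the meantime. Decades in the same cabinet would not repair the damage.

Estimate the need by multiplying the count of each sex by its assumed weak fraction. Using one third to one half for females gives 8 to 12 libraries, and a precautionary tenth for males gives 2. The researcher should thus provide for 10 to 14 top-ups, mostly of females.

The direction is more trustworthy than these rates. The drying explanation is untested, and laboratories have had differing outcomes. She should therefore run all libraries at low depth, compare insert length, mapped fraction and duplication between the sexes, and move the money accordingly.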